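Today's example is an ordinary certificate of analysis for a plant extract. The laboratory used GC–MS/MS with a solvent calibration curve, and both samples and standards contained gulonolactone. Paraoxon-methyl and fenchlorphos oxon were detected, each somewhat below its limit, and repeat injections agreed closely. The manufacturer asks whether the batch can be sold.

Equal protectant does not guarantee equal response. In herbal matrix, these two oxons can give about half the signal they give in solvent, despite the enhancement you might expect. Gulonolactone may itself contribute, although it helps other analytes. Therefore, hold any batch where either reads above roughly half its limit. Evidence is sparse, so check by spiking cleaned extract and comparing the added signal with a solvent standard, both with and without gulonolactone. If it falls short, requantify using matrix-matched calibration or protectant-free injection, verified by an independent spike at the limit.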